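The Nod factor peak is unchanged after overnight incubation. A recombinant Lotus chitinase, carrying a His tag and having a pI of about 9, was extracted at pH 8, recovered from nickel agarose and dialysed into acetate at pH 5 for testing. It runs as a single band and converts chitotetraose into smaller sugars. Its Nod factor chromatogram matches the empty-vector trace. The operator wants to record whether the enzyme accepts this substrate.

Suspect the preparation and assay conditions before recording a negative. Activity on chitotetraose can survive a workflow that leaves Nod factor cleavage undetectable. Assay acidity and instability near the pI are both possible causes, so address them together.

Repeat the purification cold, holding lysis, wash and elution buffers at pH 7.5. The moment the 600 mM imidazole eluate is collected, combine it with its own volume of glycerol and lower the pH to 7.0 with 500 mM sodium acetate, pH 4.0. Leave out dialysis and rely on extensive dilution to reduce the imidazole.

Add the fresh protein at 0.25 µg/mL to 25 mM potassium phosphate, pH 7.0, supplemented with 0.5% DMSO, 10 µg/mL BSA and 60 µM Nod factor. Allow 12 hours at 37 °C, repeat the empty-vector comparison and check new peaks by mass spectrometry.

Evidence for this remedy is limited. If the trace remains unchanged, test one fresh preparation at pH 5, 6 and 7, increase the enzyme while controlling for imidazole, and offer a structurally different Nod factor.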